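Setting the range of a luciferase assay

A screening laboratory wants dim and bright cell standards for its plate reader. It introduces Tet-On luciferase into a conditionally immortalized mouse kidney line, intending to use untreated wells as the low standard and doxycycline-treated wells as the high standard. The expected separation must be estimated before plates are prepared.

The separation depends on the host's engineering history. Cells immortalized with Tet-Off may retain tTA, which activates luciferase without doxycycline. Since rtTA activates it with doxycycline, both standards may be bright despite the vector's advertised range.

Trace the line's introduced regulators, then test parental cells with a Tet-responsive reporter that lacks rtTA. Strong, drug-suppressible light indicates tTA. In such cells, expect little separation, confirm this from unscaled readings with the complete vector, and prepare the standards in a tTA-free host.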